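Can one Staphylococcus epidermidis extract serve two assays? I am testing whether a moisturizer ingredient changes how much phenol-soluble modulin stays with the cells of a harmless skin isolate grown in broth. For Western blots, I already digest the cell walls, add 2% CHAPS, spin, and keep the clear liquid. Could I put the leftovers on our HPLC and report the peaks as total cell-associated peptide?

Best answer: You break the cells and then discard a pellet, which may contain your peptide. In S. aureus, digestion before CHAPS extraction recovers less modulin than CHAPS alone. Adsorption to liberated proteins or lipids is a plausible but untested explanation, so I would not call your leftovers a total.

Reserve undigested cells, vortex them for 10 minutes in 2% CHAPS, spin, and analyze that liquid as extractable surface peptide. Your species may behave differently, so divide a pellet, digest just one half, and compare the CHAPS yields with and without the ingredient.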